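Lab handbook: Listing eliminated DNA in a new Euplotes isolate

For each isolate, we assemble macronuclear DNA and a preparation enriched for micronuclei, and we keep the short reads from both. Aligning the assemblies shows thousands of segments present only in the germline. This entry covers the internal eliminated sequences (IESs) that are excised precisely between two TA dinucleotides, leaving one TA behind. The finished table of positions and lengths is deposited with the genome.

The table is built from alignment gaps, and one gap can hold two IESs. An aligner cannot anchor on a few retained bases between neighbours.

1. Realign each insertion, trying all equivalent placements. Accept it if one TA-bounded deletion restores the macronuclear sequence.
2. Save every failure. A close pair generally fails because a single cut also removes its spacer and one retained TA.
3. Find pileups of germline read-alignment ends on the macronuclear assembly, without requiring TA, so that TA frequency checks their quality. Where a pileup lacks an accepted IES, retrieve the rejected insertion or reassemble locally.
4. Test these sites and all failures as pairs, since this is what recovers the lost elements. Find two nearby TAs at the somatic junction, even one base apart, and seek the same TAs and spacer inside the germline segment.
5. Record two IESs if both are TA-bounded, both reach this isolate's confident minimum length, and their removal restores the somatic sequence exactly. Flag ambiguous splits.
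6. Before depositing, confirm the spacer and outer junctions with reads, and sequence some sites from fresh DNA. Chance matches are common, and this splitting procedure has not been benchmarked.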